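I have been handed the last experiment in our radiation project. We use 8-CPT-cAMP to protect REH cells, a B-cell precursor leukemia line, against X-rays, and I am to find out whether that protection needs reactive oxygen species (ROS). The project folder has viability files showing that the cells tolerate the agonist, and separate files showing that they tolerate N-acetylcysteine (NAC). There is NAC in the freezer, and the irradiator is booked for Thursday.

Those files leave out what I most need to know, which is whether the cells tolerate both compounds together. NAC plus 8-CPT-cAMP drives these cells into apoptosis without any radiation. At 10 mM NAC, I should expect a third or more to be dead within a day. In an irradiated well, I would mistake that for lost protection. Showing that ROS fell would not help, because ascorbate lowers ROS without this killing. Nor can I count on a lower NAC dose being safe.

So I will use ascorbate. Before Thursday, I will compare vehicle, agonist, ascorbate and the pair in unirradiated cells. If the pair kills clearly more than either compound, I need another scavenger, since no background subtraction would make the result interpretable.

For the main run, I will seed at 4 × 10⁵ cells/mL, give 100 μM ascorbate for one hour, add 100 μM 8-CPT-cAMP, and deliver 10 Gy after another 45 minutes. All four treatments get an unirradiated twin. I will read CellROX Green two hours after irradiation and propidium iodide uptake at 24 hours.

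I also need evidence that the scavenger works. My control will be 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate. That only speaks for peroxide, so I must also see a drop in the ROS from my own treatment.

When the data arrive, I will open the unirradiated combination first. If it is healthy, I will calculate killing as 1 − (irradiated viability / matched unirradiated viability), then ask how far the agonist reduces it with and without ascorbate.

Less ROS with less protection would support dependence, pending a second compatible scavenger. Less ROS with intact protection would argue against it. If the pair leaves more cells dead than radiation alone does, I will suspect a toxic interaction.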